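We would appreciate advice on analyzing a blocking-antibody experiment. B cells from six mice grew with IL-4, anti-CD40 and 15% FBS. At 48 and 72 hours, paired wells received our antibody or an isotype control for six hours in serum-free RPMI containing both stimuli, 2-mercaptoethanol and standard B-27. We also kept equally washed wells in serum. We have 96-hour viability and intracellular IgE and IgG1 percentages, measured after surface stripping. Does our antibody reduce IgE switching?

The usual approach compares treatment with its matched control, and its weakness after serum withdrawal is that both may lack the glucocorticoids supporting IgE switching. Baseline IgE then sinks without a warning from IgG1. Your pulse medium contains B-27, however, which supplies corticosterone and maintains IgE switching. You can use the usual comparison without adding steroid.

Apply identical gates to live single cells, and average technical replicates within each mouse. Calculate the antibody-to-isotype-control ratio of IgE percentages for each animal. Take the mean of the six log ratios and its 95% t interval, then exponentiate to report a fold change. An interval wholly below one supports reduced switching, provided viability is comparable.

Repeat the calculation for IgG1. If you want to claim an IgE-selective effect, compare the two log ratios within each mouse. Plot the wells kept in serum alongside the others as a reference, but use the isotype control as your denominator, since it shares everything with the treated wells except antibody specificity.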